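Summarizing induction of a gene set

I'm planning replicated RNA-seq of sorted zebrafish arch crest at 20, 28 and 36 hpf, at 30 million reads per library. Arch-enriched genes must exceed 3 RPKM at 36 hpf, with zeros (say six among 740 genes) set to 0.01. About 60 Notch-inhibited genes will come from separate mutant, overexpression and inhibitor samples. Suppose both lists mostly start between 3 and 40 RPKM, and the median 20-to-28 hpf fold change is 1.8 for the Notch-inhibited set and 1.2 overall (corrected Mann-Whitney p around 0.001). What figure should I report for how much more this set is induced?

RPKM scales read counts by transcript length and library size, so a gene's fold change is essentially a ratio of normalized counts. Such ratios become unstable when the starting count is close to zero, which could make a weakly expressed set look strongly induced. Here, though, 3 RPKM for a 2 kb transcript at 30 million reads corresponds to roughly 180 reads, with counting noise of about 7% before averaging replicates. Both lists mostly start at or above that level and span the same range. The zeros replaced with 0.01 could give enormous ratios, but six genes among 740 barely move a median or a rank test. Small denominators therefore don't explain the difference.

Report the ratio of the medians, 1.8/1.2, which is **1.5-fold greater induction**, or about 0.58 log2 units. You could write: "Between 20 and 28 hpf, Notch-inhibited genes rose by a median of 1.8-fold, compared with 1.2-fold for arch-enriched genes overall, a 1.5-fold difference (corrected Mann-Whitney p ≈ 0.001)."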